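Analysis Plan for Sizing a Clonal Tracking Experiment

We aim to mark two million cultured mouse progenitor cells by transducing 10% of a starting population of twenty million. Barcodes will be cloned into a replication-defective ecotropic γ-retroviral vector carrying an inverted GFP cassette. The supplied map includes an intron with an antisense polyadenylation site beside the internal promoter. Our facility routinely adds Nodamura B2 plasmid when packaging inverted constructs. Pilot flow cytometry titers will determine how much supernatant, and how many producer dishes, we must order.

The order will be based on vector made without B2, and we will request that exception explicitly. The intron's termination signal already prevents opposing transcripts from forming double-stranded RNA. Adding B2 can then depress titer, so a routine pilot could inflate the order or make a feasible experiment look impractical.

Before barcode cloning, we will verify that the intron is genome-sense, sits 10–30 nucleotides past the inverted transcription start, and carries a signal trimmed to avoid terminating the genome. We will favor a backbone free of splice sites around the packaging signal.

The pilot will use transfer, packaging and envelope plasmids. Since evidence for the B2 penalty is sparse, at least three preparations will each be paired with a B2-containing counterpart, with empty plasmid balancing the DNA. Only a consistent advantage would reinstate B2. Any further additive will get its own comparison.

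Nearly nonfluorescent producers will be accepted as normal. Transduced cells should be as bright as insert-free controls, showing that the intron was efficiently removed.

Titer will be measured on the progenitors under the intended transduction conditions, using wells below 20% positive:

T = positive fraction × cells seeded ÷ supernatant volume in mL.

The required volume is approximately:

V = 2,000,000 ÷ T.

At a million transducing units per mL, for example, this is about 2 mL, although progenitors may transduce less readily than a cell line. We will use the lowest pilot titer from the chosen recipe, multiply V by the number of replicates, divide by harvest volume per dish and round up. The final library will be titered again before use.

If the volume is impractical, we will investigate competing splice sites before scaling up. Switching to VSV-G would require a fresh pilot, because spliced progeny could enter producers and restore double-stranded RNA formation.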